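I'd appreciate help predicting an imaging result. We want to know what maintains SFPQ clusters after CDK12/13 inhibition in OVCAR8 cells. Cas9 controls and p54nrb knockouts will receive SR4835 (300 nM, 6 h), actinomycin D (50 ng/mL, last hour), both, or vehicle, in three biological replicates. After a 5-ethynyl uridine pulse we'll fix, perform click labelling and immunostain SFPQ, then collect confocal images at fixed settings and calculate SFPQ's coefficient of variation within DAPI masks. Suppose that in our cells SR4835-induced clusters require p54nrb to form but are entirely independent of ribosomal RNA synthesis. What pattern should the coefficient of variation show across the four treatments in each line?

The coefficient of variation works best as a clustering score for a protein spread evenly through a compartment of constant structure, so that any added variance comes from clusters. SFPQ only approximates this, because it is largely excluded from nucleoli, which your DAPI masks will include. Actinomycin D shrinks nucleoli and could therefore lower the score without dissolving anything. As a rough estimate, halving dim nucleoli from 10% to 5% of the nuclear area might move a baseline of 0.30 to 0.27, and would matter less once bright clusters dominate the variance. That could blur a marginal response but should not erase a clear one, and your actinomycin-only samples will show its size.

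Actinomycin D is also an intercalator, so it could disturb chromatin or inhibit polymerase II, itself driving SFPQ into perinucleolar caps. Its selectivity relies on the unusual sensitivity of GC-rich, heavily transcribed ribosomal genes in growing mammalian cells, a property OVCAR8 should share. You are using about 40 nM for just an hour, whereas broad polymerase II inhibition generally takes roughly ten times that or more. A substantial effect by this route is unlikely. Your ethynyl uridine channel provides the check, since actinomycin alone should remove nucleolar labelling while largely sparing the nucleoplasm.

In the Cas9 controls, I would expect a low coefficient of variation with vehicle and with actinomycin alone, a clear rise with SR4835, and about the same rise with both drugs. In the p54nrb knockouts, all four treatments should stay near that line's own vehicle value. The two baselines may differ, because losing p54nrb removes paraspeckles and can alter SFPQ abundance, so compare treatments within each line. Persistence of the rise in doubly treated controls, despite loss of nucleolar labelling, would show that maintaining the clusters does not need ongoing ribosomal RNA synthesis.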